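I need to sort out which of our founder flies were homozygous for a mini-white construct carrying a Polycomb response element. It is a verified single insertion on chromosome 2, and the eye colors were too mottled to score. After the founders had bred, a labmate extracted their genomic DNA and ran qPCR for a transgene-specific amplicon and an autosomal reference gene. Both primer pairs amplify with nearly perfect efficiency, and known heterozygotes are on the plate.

The standard approach is to call twice the heterozygous signal a homozygote, which is unreliable when the signal is eye pigment. Mini-white alone can far exceed a doubling, and silencing can pull it down, so pigment needs an empty-reporter baseline at the same site. My signal, though, comes from genomic DNA, and neither effect changes the number of templates. I can expect a plain doubling. I'll calculate ΔCt as transgene Ct minus reference Ct, subtract the known heterozygotes' mean ΔCt, and take 2^(−ΔΔCt). Values near 1 identify heterozygotes, and values near 2 identify homozygotes.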